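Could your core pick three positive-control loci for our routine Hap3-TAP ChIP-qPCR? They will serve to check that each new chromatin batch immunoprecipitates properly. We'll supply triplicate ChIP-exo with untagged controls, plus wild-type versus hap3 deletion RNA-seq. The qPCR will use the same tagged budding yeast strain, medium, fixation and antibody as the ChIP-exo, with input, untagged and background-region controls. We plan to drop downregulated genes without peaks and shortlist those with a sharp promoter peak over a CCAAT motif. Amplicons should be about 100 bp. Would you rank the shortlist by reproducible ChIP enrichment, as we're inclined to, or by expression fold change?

These loci have one job, which is to give a strong, consistent signal whenever a chromatin batch immunoprecipitates properly. Reproducible ChIP enrichment measures nearly that exact property. Expression fold change measures how much a gene depends on Hap3, which also reflects promoter context, other regulators, RNA stability and the indirect effects of impaired respiration in the deletion. A strongly downregulated gene can therefore have only modest occupancy and make a poor control.

Transfer from the ChIP-exo data should be good because strain, medium, fixation and antibody are unchanged. The matching medium matters especially, since Hap complex activity depends on carbon source. ChIP-exo peak height will not translate exactly into qPCR enrichment, but strong peaks present in all three replicates should remain strong, and amplicons of about 100 bp suit sheared chromatin. Highly transcribed yeast loci can give misleading ChIP signal, but requiring a sharp promoter peak over a CCAAT motif, assessed against untagged controls, makes that explanation unlikely. Your input, untagged and background-region controls cover nonspecific recovery in the routine assay.

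Dropping downregulated genes without peaks might discard some real targets whose binding was missed. That would matter for defining the Hap3 regulon, but costs nothing here, since you need only three dependable sites and an undetected one would be of little use.

We would rank the shortlist by reproducible ChIP enrichment over the untagged control, as you suggest, and take the top three loci that allow a unique amplicon across or immediately beside the peak.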